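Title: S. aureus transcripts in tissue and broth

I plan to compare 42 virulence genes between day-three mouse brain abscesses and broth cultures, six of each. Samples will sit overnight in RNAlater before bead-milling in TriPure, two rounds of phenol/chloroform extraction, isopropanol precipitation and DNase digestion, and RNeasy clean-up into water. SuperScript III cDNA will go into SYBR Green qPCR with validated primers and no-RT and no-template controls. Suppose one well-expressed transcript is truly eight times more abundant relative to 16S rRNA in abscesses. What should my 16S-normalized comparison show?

I start with the arithmetic. An eightfold increase relative to 16S corresponds to three cycles at near-perfect efficiency, so I need to ask whether anything would shift the target against 16S differently in abscesses and broth.

My first thought is inhibition, because brain brings lipid and blood, while the extraction adds salts, guanidinium and phenol. But repeated organic extraction, precipitation and a final washed silica column should leave very little of these. Mild inhibition would also tend to delay both assays, largely cancelling on normalization. To halve the apparent difference, it would have to delay the target a full cycle more than 16S, specifically in tissue samples. That seems unlikely after this clean-up, and a short dilution series of abscess cDNA would reveal it.

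I also consider that most abscess RNA will be mouse RNA, which could push scarce bacterial transcripts towards the detection limit or encourage nonspecific SYBR products. That may matter for the weakest of the 42 genes, but this transcript is well expressed, the primers are validated, and the no-RT controls cover residual DNA. Dilution by host RNA affects the target and 16S alike.

Finally, I wonder about the reference, since ribosome content changes with growth rate. That would matter for a claim about transcripts per bacterium, but the eightfold difference here is already defined relative to 16S, so it cannot change this answer.

I therefore expect the comparison to show about eightfold higher expression in abscesses. The target-minus-16S Ct difference should be about three cycles smaller than in broth, giving a ΔΔCt near −3, even if the raw Ct values are later in tissue. I would report it as an eightfold increase relative to 16S rRNA.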